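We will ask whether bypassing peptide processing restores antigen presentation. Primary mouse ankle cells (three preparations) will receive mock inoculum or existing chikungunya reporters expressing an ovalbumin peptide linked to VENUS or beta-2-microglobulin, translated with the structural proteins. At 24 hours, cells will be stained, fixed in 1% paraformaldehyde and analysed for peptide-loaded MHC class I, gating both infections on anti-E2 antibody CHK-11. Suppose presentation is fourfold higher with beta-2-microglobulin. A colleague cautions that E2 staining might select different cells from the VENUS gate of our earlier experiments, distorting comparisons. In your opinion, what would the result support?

The fourfold comparison is between two infections gated with the same antibody, so a mismatch with the earlier VENUS gate does not enter that ratio. E2 and VENUS also come from the same abundantly translated structural message, and 24 hours allows ample time for both to accumulate. Disagreement should mostly involve newly infected cells or cells carrying bound virions. As a rough illustration, if misclassified cells presented nothing and true presentation were equal, one gate would need about 75% such cells while the other stayed pure. A discrepancy of 10 to 20% would produce only about 1.1 to 1.25-fold. The VENUS arm also carries both markers, so their overlap can be read directly.

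Unequal antigen supply is another possibility, but both peptides are made in step with the structural proteins, whose translation continues during host shutoff. Supply alone would require roughly fourfold greater expression, or more if loading were saturating. Similar E2 intensities would make that unlikely.

Class I heavy chains could run short during shutoff, since the fusion still needs them. However, a shortage would limit the rescue, and a fourfold gain would itself show that usable heavy chains remain. Tethering also supplies beta-2-microglobulin and favours stable loading, so the gain cannot be assigned to one particular step among cleavage, transport and loading.

The result would support the conclusion that bypassing normal peptide processing and delivery substantially improves presentation in infected ankle cells, consistent with a bottleneck at or before loading. Gating both arms on E2 is appropriate, and the colleague's concern does not overturn that reading. The effect should be reported against the concurrent VENUS arm, with mock cells defining background. Calling it complete restoration to normal would additionally require an uninfected reference expressing the same antigen.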